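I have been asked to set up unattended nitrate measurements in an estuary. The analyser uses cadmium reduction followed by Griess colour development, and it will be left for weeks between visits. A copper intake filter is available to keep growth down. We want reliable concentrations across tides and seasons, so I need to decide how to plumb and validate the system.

The natural first move is to spike a standard with copper and see whether the reading holds. It would reassure me falsely. Cadmium-reduction analysers tolerate Cu(II) below roughly millimolar levels, yet behind a copper filter they lose a fifth to most of their signal in estuarine water. River water, standard seawater and mixtures of the two can all read correctly through that filter. Onboard standards bypass it, and the tidal pattern survives, so neither would warn me.

Copper filters also depress readings in artificial seawater containing milligram-per-litre glutathione. Perhaps thiols and chloride stabilise Cu(I), which destroys the diazonium intermediate, or perhaps reduction suffers. I can act without settling that. The field effect is established in one estuarine system, and I will not presume ours is different.

My main job is therefore to fit a copper-free filter, and a 0.45 µm polyethersulfone syringe filter will do. I will make the holder and guard plastic out of caution, and see whether regular filter swaps control fouling. The copperised column can stay, as it works normally behind plastic. Ambient copper needs no correction. Any old data collected through copper get flagged without rescaling, because the bias varies and tends to increase with salinity.

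If someone insists on a copper part, even a guard, I will do the following.

1. I will collect fresh site water at high and low tide.
2. I will run each batch through plastic, copper and plastic again, in triplicate, with the standing times expected on deployment.
3. I will compare the first plastic result with an independent copper-free analysis, and service the analyser if they differ.
4. If copper reads below that result beyond replicate scatter, I will remove it and recheck nitrate recovery.
5. If all agree, I will keep it provisionally and check field readings against independently analysed samples from well clear of the intake.

Today I will order the plastic parts.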